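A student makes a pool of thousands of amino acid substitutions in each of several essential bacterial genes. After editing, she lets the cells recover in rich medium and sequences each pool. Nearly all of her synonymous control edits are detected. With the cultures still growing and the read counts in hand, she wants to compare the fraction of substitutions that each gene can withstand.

**1. Why can't she compare the detected fractions now?**

Her controls show that editing worked, but they don't show that selection has finished. Defective variants can persist through recovery, possibly because cells have enzyme to spare. They vanish at gene-specific rates, so the slowest gene to lose them is flattered most.

**2. What should she do next?**

She should sample an overnight expansion, then passage three cultures for about 15 generations, summing log2(final OD/starting OD). OD600 should never exceed 0.5, and transfers should contain roughly 1,000 edited cells per variant. After sequencing generations 0, 5, 10 and 15 at comparable depth, she plots the fraction of edits below about ten reads. Tolerance is the number of substitutions present divided by the number designed, at one endpoint where all curves have flattened.

**3. What if one curve is still rising at generation 15?**

She extends the experiment and scores every gene later, because that number has only limited support. She also checks trajectories, since additional growth can remove viable slow growers.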